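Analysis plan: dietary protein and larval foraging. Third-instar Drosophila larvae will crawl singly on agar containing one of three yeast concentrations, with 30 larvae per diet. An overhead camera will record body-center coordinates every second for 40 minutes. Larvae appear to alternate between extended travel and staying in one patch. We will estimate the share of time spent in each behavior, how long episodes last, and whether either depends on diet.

Behavior will be assigned by a hidden Markov model with Student's t emissions, the most consequential choice in this plan. With Gaussian emissions, a single tracking error can favor one state thousands of times over and cut an episode in two. Outliers survive log-like transforms, whereas heavy tails keep their evidence modest.

1. We will track an immobilized larva to estimate the noise in speed and acceleration.
2. For consecutive velocities, we will set r = 1 if v₁·v₂ < 0 and r = 0 otherwise. This reversal flag replaces turning angle, which is unreliable at low speed.
3. Acceleration will be |v₂−v₁|/Δt, or |v₂+v₁|/Δt when r = 1. Its correlation with speed may help distinguish staying from traveling. Both features will be transformed by asinh(value/noise) to form x.
4. Each state's emission will be proportional to pʳ(1−p)¹⁻ʳ |S|^(−1/2) (1+q/5)^(−7/2). Here p is the reversal probability, q = (x−μ)ᵀS⁻¹(x−μ), and S = 3C/5, for mean μ and covariance C.
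5. We will fit one state and duplicate it with slightly different mean speeds.
6. We will alternate forward-backward with posterior-weighted updates of p, μ and C. Throughout, C will be pooled across states and the switching probability held at Δt/τ, with τ = 86,400 s. These constraints aid convergence and keep single frames from forcing switches.
7. After convergence, one unconstrained pass will provide separate covariances and transition rates.
8. We will refit time-shuffled feature vectors, expecting one dominant state and little switching.
9. We will repeat the analysis at τ = 300 s and report both results, since durations may differ severalfold.

Diets will be compared using common state definitions. Individual fits will show whether diet also changes speed within a state.

Evidence for the Gaussian failure is qualitative and comes from worms, so we will check both emission types against larval video. Events lasting one or two frames are outside this analysis.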